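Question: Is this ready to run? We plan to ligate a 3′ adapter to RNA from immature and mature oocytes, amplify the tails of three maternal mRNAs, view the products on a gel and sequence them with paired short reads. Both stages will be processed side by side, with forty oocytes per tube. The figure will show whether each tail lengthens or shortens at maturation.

Best answer: All your reads come from one protocol, so their consistency cannot reveal an error that they share. Lifespan work has a similar blind spot, where a drug can convincingly seem to slow aging within one cohort and fail to do so in the next.

This matters when the feature being reported changes with the method. Tail composition can, since amplicons may show abundant uridine at the start of the tail that independent libraries barely detect.

Your figure, however, asks only which way length moves. Sequencing tends to read tails short, but the direction of change between stages handled in parallel follows gel shifts even where composition is inconsistent, and the gel is already in your routine. Run it as written, and show each transcript's shift beside its lanes.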